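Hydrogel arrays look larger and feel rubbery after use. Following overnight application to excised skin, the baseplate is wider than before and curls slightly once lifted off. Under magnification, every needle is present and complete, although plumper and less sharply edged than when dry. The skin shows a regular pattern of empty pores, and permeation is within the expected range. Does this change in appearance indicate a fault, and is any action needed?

No, this is how hydrogel arrays should look after use, and no corrective action is needed. They absorb fluid from the skin, which enlarges the needles, rounds their edges and turns the hard, dry polymer rubbery. The baseplate widens as fluid spreads into it, and curls because one face is wetter than the other.

Complete needles and a regular pattern of empty pores indicate good insertion and intact removal, and your permeation results confirm that the patch is delivering as intended.

Carry on with the same method. If you want a reference for later batches, photograph an array straight after removal, since it will shrink and may curl further as it dries.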